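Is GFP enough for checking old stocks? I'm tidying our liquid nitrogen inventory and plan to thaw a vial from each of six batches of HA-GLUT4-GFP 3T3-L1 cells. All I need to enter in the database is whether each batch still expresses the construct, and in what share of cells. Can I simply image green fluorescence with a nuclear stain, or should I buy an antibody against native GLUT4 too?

GFP is enough. Measuring native GLUT4 matters when you want to know what a knockdown does to it, because a tagged 3T3-L1 line can largely miss effects that parental cells show. Your database only records whether the construct is expressed, and the tag answers exactly that.

Image all six batches at the same exposure, with untransduced cells to set the background threshold. Count nuclei across several randomly chosen fields, and divide the number of green cells by that total. Skip the antibody and log the GFP-positive percentage for each batch.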